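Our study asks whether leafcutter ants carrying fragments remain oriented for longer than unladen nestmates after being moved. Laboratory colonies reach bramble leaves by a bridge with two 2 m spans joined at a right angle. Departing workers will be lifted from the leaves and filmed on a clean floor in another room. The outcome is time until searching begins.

First turns will not automatically count as search, because ants may adopt the second span's bearing without pheromone or familiar views. Evidence comes from another species, so we will check this directly.

Paths will be segmented at turns above 60° maintained for 20 cm or more. Each group's successive headings will undergo Rayleigh tests. Directed segments whose 95% confidence interval matches the second span's homeward bearing will support retracing, even when they begin only 40–80% of the way to the joint. Timing will end where headings become scattered.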